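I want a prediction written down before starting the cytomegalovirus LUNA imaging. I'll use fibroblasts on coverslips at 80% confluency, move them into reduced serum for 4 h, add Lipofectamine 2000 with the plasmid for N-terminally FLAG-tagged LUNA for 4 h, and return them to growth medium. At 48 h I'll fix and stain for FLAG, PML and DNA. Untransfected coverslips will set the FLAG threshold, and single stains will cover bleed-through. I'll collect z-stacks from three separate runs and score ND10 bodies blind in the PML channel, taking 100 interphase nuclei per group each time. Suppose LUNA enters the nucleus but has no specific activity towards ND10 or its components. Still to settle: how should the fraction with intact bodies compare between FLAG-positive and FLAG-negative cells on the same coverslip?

Your score responds to PML being concentrated in foci against the diffuse nuclear background. For an inactive LUNA to lower it, something else associated with FLAG positivity would have to dissolve or hide those foci.

The main candidate is transfection and overexpression itself. Lipid and plasmid DNA can provoke an interferon response, but that tends to make PML bodies larger and more numerous, so they would still score as intact. The FLAG-negative neighbours also share the reagent exposure and secreted interferon. Dispersal generally requires an activity against PML, its SUMO modification or its partners, or else severe stress. A few grossly overexpressing or dying cells may look abnormal, but they would have to be a sizeable share of your positives to shift the result much, which is unlikely after a short exposure and nearly two days of recovery.

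Bright FLAG staining could obscure foci, and mitosis reorganises them, but your single stains and restriction to interphase cover these possibilities.

Write down that the fraction with intact ND10 bodies should be high and about the same in FLAG-positive and FLAG-negative cells, differing by roughly a few percentage points. A large, reproducible deficit in the positive cells would argue against your supposition that LUNA is inactive towards ND10.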